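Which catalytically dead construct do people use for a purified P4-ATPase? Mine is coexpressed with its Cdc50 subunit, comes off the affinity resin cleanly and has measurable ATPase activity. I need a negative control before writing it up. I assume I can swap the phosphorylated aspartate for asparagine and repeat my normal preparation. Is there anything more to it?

I would also mutate the glutamate of the actuator domain's dephosphorylation motif to glutamine, and make that your first choice. Your proposed swap kills activity, but it can also leave cells with very little of either subunit. Yeast Drs2p illustrates the difference: D560N gives scant complex, whereas E342Q is inactive and comes through purification in wild-type amounts with Cdc50p attached.

Poor recovery costs you the argument as well as the protein. If the complex is mostly missing, so is any stray ATPase riding on it, and a flat assay cannot distinguish them.

This behaviour is documented only qualitatively, for one complex, and its cause is unsettled, so test yours. Start with small parallel cultures and immunoblot both subunits at equal membrane protein. Follow with a trial purification, comparing equal culture equivalents against diluted wild type. Multiply your normal culture volume by wild-type yield over mutant yield to see what each construct would demand.

Choose the mutant that matches wild type in subunit amounts and background hydrolysis but shows no stimulation by the activating lipid. Keep the aspartate version for experiments that must exclude phosphorylation.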